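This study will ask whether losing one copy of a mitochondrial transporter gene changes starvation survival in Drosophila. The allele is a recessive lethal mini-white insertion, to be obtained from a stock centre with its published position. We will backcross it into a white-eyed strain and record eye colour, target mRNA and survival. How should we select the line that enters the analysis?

Inclusion will depend on a transposon–gene junction PCR. Colour and lethality are insufficient, because a stock can contain a second insertion that separates during backcrossing, gives darker eyes and is also homozygous lethal. The frequency of such insertions is not established, so no shade will be presumed correct.

Carrier females will be crossed to white-eyed males for at least six generations. Each shade seen among flies of equal age and sex will be maintained separately. Single flies will be tested with one primer in the transposon and one in the flanking gene, alongside transposon-internal and genomic reactions. The original stock and recipient strain will serve as controls. If only some pigmented flies are positive, we will first try rebuilding from single positive founders.

Expression will not determine inclusion, since true heterozygotes can show a drop of only about a quarter. A second-insertion line can have raised target mRNA, for unknown reasons, and will not serve as a control. The primary analysis will compare survival in the junction-positive line with that of its wild-type siblings.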